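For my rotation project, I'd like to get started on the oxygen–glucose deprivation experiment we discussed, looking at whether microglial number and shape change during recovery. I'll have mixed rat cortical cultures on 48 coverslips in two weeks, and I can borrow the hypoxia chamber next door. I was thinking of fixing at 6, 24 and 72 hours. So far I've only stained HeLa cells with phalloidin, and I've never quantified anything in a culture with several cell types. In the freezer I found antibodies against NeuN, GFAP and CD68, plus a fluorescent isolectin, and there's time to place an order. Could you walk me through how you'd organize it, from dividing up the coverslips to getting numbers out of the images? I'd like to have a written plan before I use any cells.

I'd order rabbit anti-Iba1 as your main marker, because it fills the cell well enough to measure shape. CD68 is punctate and varies with activation. Isolectin also binds endothelium, and in mixed rat cultures it can miss ramified microglia, so cells rounding up after deprivation could look like a rise in number. Use it for totals only if it matches Iba1 on your sham coverslips.

1. Reserve 12 coverslips for a pilot: four for antibody dilutions and no-primary controls, and two each for sham and 30, 60 and 120 minutes of deprivation. Choose a duration that leaves roughly half the neurons at 24 hours. Cultures without neurons often need several hours.
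2. Divide the remaining 36 into sham and deprivation at your three times, giving six per group. One prep is one biological replicate, so ideally use three preps with two coverslips per group each.
3. Wash twice into glucose-free, pyruvate-free medium pre-equilibrated with 95% nitrogen and 5% CO2. Flush the humidified chamber according to its instructions, seal it and incubate at 37°C. Give shams identical washes with glucose and normal oxygen, on separate plates. Return both to saved conditioned medium and time recovery from then.
4. Fix in 4% paraformaldehyde for 15 minutes, then block for an hour in 5% serum with 0.2% Triton. Pipette gently, because rounded microglia detach easily.
5. Stain overnight at 4°C for Iba1 (start at 1:500), NeuN and, if host species allow, GFAP. Add cross-adsorbed secondaries at 1:500 for an hour, plus DAPI. If your NeuN is also rabbit, order goat anti-Iba1 instead and use donkey serum and secondaries.
6. Code the slides and image ten preset positions per coverslip at 20x with fixed exposures, choosing focus on DAPI.
7. In Fiji or QuPath, count nuclei surrounded by Iba1 per square millimeter, since neuronal death inflates percentages. Threshold Iba1 to measure area, circularity and solidity in about 50 separate cells per coverslip, checking outlines by eye.
8. Average by coverslip, then by prep, and compare each time with its own sham.

Save medium before fixing for an LDH assay, which confirms injury independently of NeuN staining.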